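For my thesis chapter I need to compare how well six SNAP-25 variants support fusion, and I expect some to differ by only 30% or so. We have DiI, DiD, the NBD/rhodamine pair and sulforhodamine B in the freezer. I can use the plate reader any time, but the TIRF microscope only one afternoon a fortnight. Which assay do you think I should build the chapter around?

Build it around bulk NBD/rhodamine lipid mixing in the plate reader. Resolving 30% differences across six variants takes independent replicates, which fortnightly TIRF won't supply.

1. Make donor synaptobrevin liposomes with 1.5 mol% of each dye, and unlabelled syntaxin liposomes, starting near 1:200 protein:lipid. Adding soluble SNAP-25 to one shared batch removes reconstitution differences between variants.
2. Titrate wild type first and choose a subsaturating concentration, since excess can hide defects. Check variant concentrations on one gel and keep preincubation times identical.
3. Mix donors and acceptors at about 1:9, read at 37 °C with 460 nm excitation and 538 nm emission for 60 to 120 minutes, then add detergent to normalise.
4. Put all variants and wild type on every plate in triplicate, with controls lacking SNAP-25 or blocked by soluble synaptobrevin.
5. Compare initial rates relative to wild type across five or so independent reconstitutions, using at least two protein preps. Count reconstitutions as your n, and let pilot scatter set the final number.
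6. Check that the ranking holds with the dyes in the syntaxin liposomes, running both orientations at 1:1 with matched batches. The signal can depend on which side is labelled, especially with synaptotagmin C2AB, possibly through dye transfer or uneven participation. If they disagree, report both and quote neither as the extent of fusion.

If the signal is too slow, coexpress each variant with syntaxin and verify incorporation. Lipid mixing also reports hemifusion, so confirm the main findings by sulforhodamine B content mixing, with a leakage control and ideally the same swap. Save DiI/DiD TIRF for the one or two variants where separating docking from fusion would explain the defect.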